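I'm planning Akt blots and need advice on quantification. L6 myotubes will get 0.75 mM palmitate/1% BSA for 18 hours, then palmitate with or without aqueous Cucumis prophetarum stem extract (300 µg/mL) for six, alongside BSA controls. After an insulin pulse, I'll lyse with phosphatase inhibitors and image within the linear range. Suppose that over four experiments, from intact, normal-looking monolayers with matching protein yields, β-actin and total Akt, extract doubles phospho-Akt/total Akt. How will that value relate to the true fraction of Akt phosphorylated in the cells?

It will be proportional to the true fraction, so your result means that about twice as large a share of Akt is phosphorylated at that site with extract as with palmitate alone. It won't give the absolute percentage: 5% rising to 10% would look like 20% rising to 40%.

The two antibodies give different signals per molecule, but that factor is shared by samples on the same blots and cancels in the fold change within the linear range. Cell loss or a shrinking denominator could mislead, but intact monolayers with matching protein, actin and total Akt argue against both. Calculate the fold change within each experiment and report all four alongside the BSA controls.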